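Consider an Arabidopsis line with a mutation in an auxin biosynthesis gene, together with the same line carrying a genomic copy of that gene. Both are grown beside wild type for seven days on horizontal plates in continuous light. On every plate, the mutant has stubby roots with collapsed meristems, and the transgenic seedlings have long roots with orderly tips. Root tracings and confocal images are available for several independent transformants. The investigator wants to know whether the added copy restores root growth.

A normal-looking root is evidence of rescue only if the mutant would have looked abnormal under the same conditions. That requirement can fail with weak auxin mutants such as wei8, whose roots reach roughly normal length on flat, illuminated plates. Such lines call for vertical growth, with three days of darkness followed by four of light, to bring out the defect.

Here the untransformed mutant is already stunted, with collapsed meristems, on the very plates used for the test. The assay can plainly distinguish a working copy from a failed one, and the ordinary analysis applies.

Average root length for each genotype within each plate. Compare every transformant with both the mutant and wild type, treating plate as a block, and give the differences with confidence intervals. Tabulate meristem size and the fraction of collapsed tips alongside them. Recovery in several independent transformants supports the conclusion that the added gene complements the root defect. State the orientation and lighting in the legend, and report the result without regrowing the seedlings.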